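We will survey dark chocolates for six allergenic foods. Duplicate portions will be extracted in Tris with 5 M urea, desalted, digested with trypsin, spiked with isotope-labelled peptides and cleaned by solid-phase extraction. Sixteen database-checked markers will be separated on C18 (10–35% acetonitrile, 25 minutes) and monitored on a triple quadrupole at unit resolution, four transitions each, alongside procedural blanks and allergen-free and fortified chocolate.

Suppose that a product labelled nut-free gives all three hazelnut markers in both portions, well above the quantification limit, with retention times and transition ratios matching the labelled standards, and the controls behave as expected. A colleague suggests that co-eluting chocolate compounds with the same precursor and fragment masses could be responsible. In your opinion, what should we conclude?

The colleague's mechanism is real for an individual transition. Dark chocolate is rich in polyphenols, cocoa peptides and roasting products, and unit resolution cannot distinguish compounds of nearly equal mass. The allergen-free control also differs from this product in recipe and processing, so its clean trace cannot by itself exclude a product-specific interference.

To explain this result, however, an interferent would have to match a labelled peptide's retention time, share its precursor mass and produce four fragments in the right proportions. That would have to happen for three different peptides, all belonging to hazelnut and all well above the quantification limit. Real interference usually distorts one or two transitions and spoils the ratios. Because the labelled standards are in the same injection, this comparison does not depend on the control chocolate being a good match. The coincidence is not credible.

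Genuine hazelnut peptides could instead come from the laboratory, through carryover, contamination or unlabelled impurity in the standards. Impurity would appear equally in the spiked blanks and allergen-free chocolate, while sporadic contamination is unlikely to give strong signals in both portions and spare the negative controls.

What does not fully cancel is recovery. The labelled peptides are added after digestion, so they correct for final cleanup and ion suppression, but not for extraction, desalting or digestion. Roasted hazelnut processed into chocolate may yield less peptide than the fortification material. This could appreciably understate the amount, but it cannot create hazelnut sequences.

The conclusion is that the tested product contains hazelnut protein despite its nut-free label. It should be reported as a confirmed detection, with the concentration qualified by the calibration material and recovery, and followed up promptly with the manufacturer or relevant authority. The result does not distinguish cross-contact from an undeclared ingredient.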